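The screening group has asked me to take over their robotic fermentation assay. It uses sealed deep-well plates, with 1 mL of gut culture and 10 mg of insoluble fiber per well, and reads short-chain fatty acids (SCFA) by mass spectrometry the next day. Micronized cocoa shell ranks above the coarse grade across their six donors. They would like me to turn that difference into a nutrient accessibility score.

That score would assume the shell acts only as food. Yet particles with no food value can push SCFA up modestly, and smaller ones push harder. Attachment sites or separate niches might explain it, though the mechanism is unsettled. Not every lab sees it, so I should find out what happens in these plates.

What matters most is feeding the controls. Beads in bare medium would give almost no SCFA, and I would wrongly decide that particles do nothing. Nor should I assume abundant sugar will drown the effect, since it can show after 24 hours in 5% glucose.

Here is my plan.

1. I'll rerun both shell grades in minimal medium with 0.05% glucose, including wells without shell.
2. I'll dispense washed glass beads of matching diameters at 0, 10, 50 and 250 mg per well.
3. One complete bead series, zeros included, gets 5% glucose. Another gets enough glucose to produce about as much SCFA as the shell.
4. Every condition gets a 1% inoculum from each donor's overnight culture, followed by 24 anaerobic hours at 37°C.
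5. I'll fit SCFA ~ bead size + bead mass + (1 | donor), because donor variation could bury a small increase. I expect fine above coarse above none, with output rising with mass.
6. Alkali from glass could mimic that pattern, so I'll read pH in inoculated and sterile wells and include a second inert material.
7. I'll estimate area as 6 × mass / (density × diameter) and compare the fine-minus-coarse differences for beads and shell where areas are similar.

The matching and leaching checks are untested precautions, and shell differs from glass in shape, chemistry and carbon supply. If beads reproduce part of the gap, I'll report an approximate physical contribution beside the score. If well-fed bead wells stay flat, accessibility becomes more convincing.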